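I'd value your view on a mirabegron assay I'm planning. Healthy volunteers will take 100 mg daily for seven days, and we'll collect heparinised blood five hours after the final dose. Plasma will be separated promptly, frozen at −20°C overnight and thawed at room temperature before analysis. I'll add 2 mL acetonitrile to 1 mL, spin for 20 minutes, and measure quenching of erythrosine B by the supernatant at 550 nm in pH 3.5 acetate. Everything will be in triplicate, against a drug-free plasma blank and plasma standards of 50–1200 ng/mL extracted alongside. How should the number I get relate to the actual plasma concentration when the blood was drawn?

On the face of it, your number should approximate the concentration at the draw. Mirabegron forms an ion pair with erythrosine B at pH 3.5, and you are reading the resulting quenching against standards in plasma. The threefold dilution and extraction losses apply to those standards too, while the blank accounts for ordinary plasma background.

Could drug disappear before you extract it? Plasma butyrylcholinesterase can hydrolyse mirabegron, and heparin won't stop that. It would push your result low, and freshly spiked standards wouldn't correct for it. But that hydrolysis is slow, so a substantial loss would need prolonged time in liquid plasma, especially when warm. You are separating promptly, freezing for one night and thawing once, and the acetonitrile then precipitates the enzyme. Extracted on thawing, the samples should lose little compared with the assay's ordinary scatter.

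So the straightforward reading holds. Take the value from the plasma curve, with no further correction for dilution or storage, as an estimate of total plasma mirabegron, bound plus free, five hours after dosing.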